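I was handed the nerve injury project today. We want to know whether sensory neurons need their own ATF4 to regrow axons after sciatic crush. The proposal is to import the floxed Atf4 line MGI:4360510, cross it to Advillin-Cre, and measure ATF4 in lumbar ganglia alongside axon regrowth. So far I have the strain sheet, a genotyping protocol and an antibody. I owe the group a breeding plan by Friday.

Most people would start by breeding floxed homozygotes with and without Cre. With this allele, that probably compares two knockouts. Its cassette disrupts the splice donor after exon 1, and it has been reported to act as a null without Cre. I could get correct PCR bands, see equal regrowth, and wrongly dismiss ATF4. The evidence is thin, covering one colony and protein in one tissue, so I will assume a null while checking the stock.

First, I will request the supplier's wild-type comparisons, plus DNA and tissue, before importing anything. I will also read later users' methods.

Second, I will sequence through each insertion and align the reads with wild-type Atf4, including the boundaries of noncoding exons. Removing the selection cassette would not necessarily mend the donor.

Third, if we still want the mice, I will mate Cre-free heterozygotes, test whether a quarter of weanlings are homozygous, and watch for small eyes, low weight and early deaths.

Fourth comes the deciding measurement. I will blot injured ganglia from Cre-negative homozygotes beside those from injured wild-type littermates. Injury matters because resting ATF4 is scarce in any genotype. After background subtraction and loading normalization, retained expression equals the homozygote signal divided by the wild-type signal. Several wild types will show me the normal variation.

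Fifth, I will verify the injury response with an ATF4-independent marker, measure ATF4 targets, and check splicing by RT-PCR.

A value near one, with normal mice and protein loss after Cre, would rescue the proposal. Partial expression would require wild types throughout. Blank wild types would mean an assay problem. Near zero, which I expect, the line is useful only as a whole-body knockout bred from heterozygotes. Friday's plan will therefore budget for another validated allele or neuron-targeted knockdown.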